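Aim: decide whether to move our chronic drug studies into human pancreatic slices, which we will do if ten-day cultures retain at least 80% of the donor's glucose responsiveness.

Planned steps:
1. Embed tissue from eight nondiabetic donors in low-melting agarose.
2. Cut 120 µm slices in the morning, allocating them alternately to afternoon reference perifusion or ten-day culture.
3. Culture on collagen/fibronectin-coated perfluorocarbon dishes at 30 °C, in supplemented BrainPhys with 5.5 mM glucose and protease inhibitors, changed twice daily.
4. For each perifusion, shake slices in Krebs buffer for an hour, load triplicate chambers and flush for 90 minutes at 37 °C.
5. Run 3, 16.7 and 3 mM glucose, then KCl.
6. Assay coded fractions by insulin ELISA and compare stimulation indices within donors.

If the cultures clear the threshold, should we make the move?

An 80% threshold is only as meaningful as the measurements being compared. Oxygen supply is unlikely to distort them, because the center of a 120 µm slice lies only 60 µm from a surface, a diffusion time of roughly two seconds, and cool culture on permeable dishes eases demand. Twice-daily changes with inhibitors should limit nutrient depletion and digestion. The 90-minute flush is ample for rewarming and removing culture medium.

Recovery from cutting runs on a slower clock. The reference slices are tested only hours after ischemia, embedding and sectioning. Their two and a half hours of washing will clear insulin already spilled, but injured cells may keep leaking, and recovery of metabolism and secretory coupling plausibly takes a night or longer. Basal release is only roughly 0.1% of stored insulin over several minutes, so a similarly tiny leak could double it and nearly halve the stimulation index. Cultured slices have had ten days to recover and shed damaged cells.

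As an illustration, tissue with basal secretion of 1 unit and stimulated secretion of 8 has an index of 8. Adding 1 unit of leakage to both gives 4.5. A culture whose index has fallen to 4 would then appear to retain 89% while actually retaining half. Alternating slices and pairing within donors cannot remove this bias, because every reference shares it. KCl confirms that cells can release insulin but does not correct the denominator. The index can also hide deterioration, since basal and stimulated output may fall together as beta cells are lost.

Clearing the threshold as written should therefore not trigger the move. A false pass is a substantial risk, although the size of the bias is uncertain. The plan should add reference slices rested for about 24 hours and judge day ten against the better of the two early measurements. It should also require comparable retention of absolute glucose-stimulated secretion, scaled to starting islet area. Cultures that pass both tests would reasonably support moving.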